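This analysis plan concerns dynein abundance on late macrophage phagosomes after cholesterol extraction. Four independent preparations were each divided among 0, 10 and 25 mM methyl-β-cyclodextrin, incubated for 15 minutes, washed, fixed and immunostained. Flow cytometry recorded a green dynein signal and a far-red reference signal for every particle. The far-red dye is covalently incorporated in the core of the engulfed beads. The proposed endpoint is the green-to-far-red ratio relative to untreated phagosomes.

The endpoint is valid if treatment leaves the reference in place, because a relative ratio equals target retention divided by reference retention. Membrane proteins can fail that requirement. Cyclodextrin can release around half the Rab7 and flotillin from isolated late phagosomes while dynein remains bound in a less clustered state. Either reference would then suggest twice as much motor, and transport could decline without any motor loss. Agreement between laboratories is incomplete, so dynein retention should be measured in each system, as it will be here.

Our reference is chemically fixed inside the bead and cannot leave with membrane lipids. The proposed ratio therefore measures dynein per bead and will be used without correction.

1. Single-bead events will be selected by scatter and far-red fluorescence, with the same gates at all doses. This excludes debris and aggregates.
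2. Both channels will be confirmed to lie within the detectors' linear range, with identical settings throughout each preparation.
3. The median green signal from the matching isotype control will be subtracted to account for nonspecific staining and bead fluorescence.
4. Corrected green intensity will be divided by far-red intensity for each event, and each sample will be summarized by its median.
5. Each treated median will be divided by the untreated median from the same preparation.
6. All four relative values will be plotted at each dose, with their geometric mean and 95% confidence interval. The preparation is the unit of replication.

A ratio near 1 with a narrow interval will indicate retained dynein staining, while a ratio clearly below 1 will indicate a reduction per phagosome. A wide interval spanning 1 will be reported as inconclusive. Conclusions will concern abundance, the property that this assay measures.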